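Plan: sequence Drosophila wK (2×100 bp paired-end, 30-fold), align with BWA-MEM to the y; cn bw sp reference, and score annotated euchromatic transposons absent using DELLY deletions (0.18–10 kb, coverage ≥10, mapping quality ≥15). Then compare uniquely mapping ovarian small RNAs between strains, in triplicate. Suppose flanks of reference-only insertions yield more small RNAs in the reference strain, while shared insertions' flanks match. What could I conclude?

Let's start with the alignment, since reads inside transposons can land on the wrong copy. Our absence calls, though, rest on pairs anchored in unique flanks and on reads crossing the empty site. At 30-fold coverage, with the mapping filter, a homozygous absence should have ample support. Miscalls would have to be widespread to matter, and an insertion actually present in both strains would tend to dilute our difference.

Next, we map wK small RNAs to another strain's genome, so polymorphisms could lose reads. At roughly one difference per 200 bases, about a tenth of 25-nucleotide reads would be affected, too few to create a severalfold contrast. Shared flanks face much the same loss, and they match. That control also argues against extraction, adapter ligation or ovary staging favouring one strain overall, since those steps have no evident way to single out reference-only flanks.

So we can conclude that the presence of these euchromatic insertions is associated with more small RNA from neighbouring unique sequence, most likely because the insertions trigger local production that spreads into their flanks. We would check lengths and signatures before naming the class: 23–29 nucleotides with a 5′ uridine bias for piRNAs, or 21 for siRNAs. Proving causation at any one locus would take removing or adding its insertion in a single background.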